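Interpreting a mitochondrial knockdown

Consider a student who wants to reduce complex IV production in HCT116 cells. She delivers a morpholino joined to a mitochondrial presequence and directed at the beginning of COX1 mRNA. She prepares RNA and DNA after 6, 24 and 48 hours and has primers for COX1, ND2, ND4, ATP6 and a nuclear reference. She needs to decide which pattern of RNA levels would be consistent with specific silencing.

The usual approach is to expect constant RNA, because morpholinos do not cleave, and to blame any decline on toxicity. This can misclassify a successful experiment. In cultured human cells, blocking the start of COX1 can cause a swift, substantial loss of its mRNA, although the same block in isolated mitochondria does not.

The student should calculate 2^(−ΔΔCt) relative to control cells, first using the nuclear reference and then ND2, ND4 and ATP6. A COX1 decline by both routes, with stable mitochondrial DNA, is consistent with specificity. She should confirm silencing by labeling new proteins under emetine. She also needs a morpholino directed about 200 nucleotides downstream, which should preserve both synthesis and transcript.

That contrast suggests that impaired translation causes the loss, but the link is unreliable. Ribosome inhibitors decrease COX1 mRNA in some laboratories and increase it or leave it unchanged in others, for reasons that remain unknown. She must therefore measure the response in her own line and for each target. Unchanged RNA alone would not mean that silencing had failed.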